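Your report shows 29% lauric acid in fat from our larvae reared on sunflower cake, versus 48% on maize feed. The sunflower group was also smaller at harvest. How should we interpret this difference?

The difference is most likely a real diet effect, reinforced by the sunflower larvae being less developed. Both values are plausible for black soldier fly. Larvae make most of their lauric acid from carbohydrate, which maize supplies in abundance. Sunflower cake is fibrous and low in starch, and its residual oil adds linoleic and oleic acids that dilute the lauric share.

Lauric acid also rises as larvae fatten towards the prepupal stage, so a same-day harvest exaggerates the gap if one group is behind. These two figures cannot separate diet from maturity, and they do not show that low lauric acid caused the poor growth.

Look first at the rest of the profile, where much higher linoleic and oleic acids would point to uptake of sunflower oil. Then calculate lauric acid per larva from dry weight, fat content and lauric share. If it is much lower, they accumulated less, and dilution is not the whole explanation.

Next time, sample at least three crates per diet, both on the same day and when each shows its first prepupae. A gap that persists at matched stage is dietary. Before putting the smaller size down to nutrition alone, probe the crate centres daily from setup, since moist feed in bulk can overheat early, possibly slowing growth, yet read normal by harvest. If you want more lauric acid, try replacing a third to a half of the cake with maize or another starchy feed, which should improve size too.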